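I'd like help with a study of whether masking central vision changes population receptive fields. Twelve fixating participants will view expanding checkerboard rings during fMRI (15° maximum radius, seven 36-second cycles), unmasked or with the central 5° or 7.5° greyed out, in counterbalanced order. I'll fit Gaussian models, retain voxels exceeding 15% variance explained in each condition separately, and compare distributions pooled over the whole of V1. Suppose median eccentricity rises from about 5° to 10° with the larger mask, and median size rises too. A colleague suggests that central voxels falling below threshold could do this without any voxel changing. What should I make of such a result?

The signal starts with neurons driven by the rings. A voxel centred at 2°, with a receptive field around 1° wide, loses essentially all direct drive under a 7.5° mask, whereas one at 11° responds much as before. At fitting, the central voxel supplies mostly noise, and at the 15% threshold it is discarded. It therefore contributes to the unmasked median but is missing from the masked one.

This loss is large enough to matter. An unmasked median of 5° means that half the retained voxels lie within 5°, so the larger mask covers the centres of well over half. The survivors span roughly 7.5° to 15°, weighted towards the inner edge by cortical magnification, which puts their median near 10°. Because receptive field size grows with eccentricity, median size rises too. Selection alone thus predicts essentially the whole result.

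Voxels at the mask border survive but lose the inner part of their response. If predictions use the complete ring sequence, the fit will place their centres further out even though their receptive fields are unchanged. This is probably secondary in the pooled medians, but would matter in a paired analysis.

The colleague is right, and this result is no evidence that receptive fields changed. Compare the same voxels across conditions, using those that pass threshold in both, model the aperture actually shown, and summarise paired changes by participant, reporting dropout against unmasked eccentricity. As a direct check, recompute the unmasked medians using only the voxels that survive masking. Most of the apparent shift will probably disappear.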